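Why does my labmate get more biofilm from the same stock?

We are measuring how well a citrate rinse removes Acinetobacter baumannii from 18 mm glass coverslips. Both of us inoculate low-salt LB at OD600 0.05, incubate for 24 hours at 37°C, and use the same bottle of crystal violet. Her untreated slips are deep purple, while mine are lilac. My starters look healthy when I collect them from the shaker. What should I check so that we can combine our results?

Ask whether her starters sit in a stationary rack. With this species, a culture grown without agitation goes on to make much heavier 24-hour biofilm on glass. Starting both assays at 0.05 does not make the inocula equivalent, because the effect of earlier growth survives dilution.

You can check this directly. Use at least three fresh colonies, starting one still tube and one shaken tube from each, with identical tubes and volumes of low-salt LB. Give them all about 24 hours at 37°C. Mix the still tubes only at the end, dilute everything straight to 0.05, and process the coverslips together. Your gain is (still − blank) / (shaken − blank). Expect it to exceed one, although there is too little evidence to say by how much for your strain.

For the citrate work, both of you should use still starters of a fixed age and skip any shaken outgrowth. Confirm that replicate noise is small next to the removal you want to measure. Don't pool runs from different starter conditions, and compare each rinsed slip with controls grown the same way.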